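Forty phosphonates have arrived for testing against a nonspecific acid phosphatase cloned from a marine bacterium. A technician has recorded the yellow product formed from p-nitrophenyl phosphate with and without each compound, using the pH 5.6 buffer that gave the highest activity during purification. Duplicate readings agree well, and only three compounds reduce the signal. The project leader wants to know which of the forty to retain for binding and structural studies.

Each rate reflects binding and turnover, both of which can depend on protonation. Hence the blank-corrected ratio R = v(compound)/v(vehicle) is a function of pH. It can exceed one at the acidic optimum yet fall below one at pH 8, so an acidic measurement alone cannot justify rejection. Measure all forty at pH 8 too, with their own vehicle controls, longer linear incubations if needed, and NaOH quenching. Retain a compound if either R lies reproducibly below one beyond control scatter, without averaging. Evidence for reversal is scant, so repeat any you find.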